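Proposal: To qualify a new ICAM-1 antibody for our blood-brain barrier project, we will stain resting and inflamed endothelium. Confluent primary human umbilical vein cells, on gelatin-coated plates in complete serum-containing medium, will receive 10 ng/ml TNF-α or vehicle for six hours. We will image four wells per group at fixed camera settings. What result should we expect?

Review: A generous stimulus always makes me ask whether the cells being measured can withstand it. In flies, a toxin used to silence smell neurons can also damage their axons, confusing injury with the effects of silence. Our field has its own example. Serum-free, stem-cell-derived EECM-BMEC-like monolayers on chips lose cells overnight with only 50 to 100 pg/ml each of TNF-α, IL-1β and IFN-γ, so they need titrating from 1 pg/ml with coverage checks.

That problem requires an exposure beyond established tolerance. Six hours of TNF-α alone on umbilical vein cells in serum is a textbook activation condition, well within what they bear. Expect a continuous monolayer and, if the antibody works, clearly brighter ICAM-1 staining. Proceed at 10 ng/ml as written.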